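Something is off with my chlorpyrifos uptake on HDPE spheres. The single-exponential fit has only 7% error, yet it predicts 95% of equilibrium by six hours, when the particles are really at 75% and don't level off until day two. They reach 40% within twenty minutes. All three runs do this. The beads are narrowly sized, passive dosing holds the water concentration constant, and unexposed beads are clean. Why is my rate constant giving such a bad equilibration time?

Your uptake has at least two timescales, and a single exponential through zero inflates k to accommodate the fast one. Reaching 40% in twenty minutes implies about 1.5 per hour, while the rise from there to 75% at six hours implies only 0.15. Your fitted value, about 0.5, is a compromise, and a 7% overall error hides the systematic miss in the tail.

The likeliest explanation is a quick transient while the diffusion layer develops, followed by slow diffusion into the semicrystalline interior. However, uniform spherical diffusion matched to your twenty-minute point would also be above 95% by six hours, so a rough, porous or less crystalline skin may contribute. So could carried-over dosing solution, which a ten-second dip with your usual rinse will reveal.

Refit with q = qe − (qe − q0)exp(−kt), leaving q0 free to absorb the early uptake. Omit (0,0) even though the beads start clean, or much of the bias returns. Check k against the late slope of the log of the fraction still unfilled against time.

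With enough early points, fit the transient itself by integrating dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q = 0, where r0 is the initial rate and τ the transient's relaxation time. Keep parameters positive and try several starting τ values. Alternatives are spherical diffusion plus a fast fraction for a diffusion coefficient, or a double exponential for predictions alone. Judge each by its residuals, though a better fit won't prove the mechanism.

Next time, add points at 2, 5 and 10 minutes and at 12, 24, 36, 48 and 96 hours. Meanwhile, report the observed equilibration time of about two days and allow three to four for equilibrium measurements.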